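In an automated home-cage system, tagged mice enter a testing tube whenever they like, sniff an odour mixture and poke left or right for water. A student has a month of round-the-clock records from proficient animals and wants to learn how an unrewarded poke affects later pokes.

Why might analysing all pokes together mislead? Inattentive, one-sided runs supply many errors and can disguise post-error switching as repetition.

What would reveal this? Error weights in a choice-history regression stay positive with little decay, and repetition climbs across consecutive errors.

What should the main analysis be? Fit a hidden Markov model with logistic odour and bias weights per state. Estimate error effects where an odour-guided state's posterior exceeds 0.8, retaining original lags. Switching is unproven here, so compare against state-switching simulations without history effects, analysed identically.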